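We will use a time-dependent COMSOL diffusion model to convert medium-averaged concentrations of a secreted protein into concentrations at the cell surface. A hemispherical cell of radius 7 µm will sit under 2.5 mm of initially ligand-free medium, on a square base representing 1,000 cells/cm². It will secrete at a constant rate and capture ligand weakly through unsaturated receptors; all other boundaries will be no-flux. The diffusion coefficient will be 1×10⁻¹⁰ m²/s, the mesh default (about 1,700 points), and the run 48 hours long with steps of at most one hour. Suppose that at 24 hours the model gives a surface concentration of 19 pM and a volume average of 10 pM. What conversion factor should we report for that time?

The direct reading is a conversion factor of 19/10, or 1.9. The main thing that could undo it is the coarse mesh, since a 7 µm cell is tiny beside a 2.5 mm column, and poor resolution could misstate the steep gradient around it.

A rough analytical estimate tests this. The base area is 10⁻⁷ m² and the volume is 0.25 µL, so reaching 10 pM in 24 hours requires a net secretion rate, Q, of about 2.9×10⁻²³ mol/s. The local excess at a hemisphere of radius a is Q/(2πDa), or roughly 6.6 pM. The vertical gradient raises the bottom of the column above its average by QH/(3DA), where H is depth and A is base area, adding roughly 2.4 pM. Together with the 10 pM average, these give about 19 pM, matching the model. The vertical profile settles with a time constant of about two hours, so hourly steps are adequate by 24 hours.

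The direct reading holds. We will report a factor of 1.9 at 24 hours for this cell density and medium depth.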